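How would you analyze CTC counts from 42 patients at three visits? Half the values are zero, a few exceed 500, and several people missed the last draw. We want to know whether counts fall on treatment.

I'd use a negative binomial mixed model, backed by a simple paired comparison. It accommodates skewed counts and many zeros, and keeps patients who missed a draw.

1. Choose the primary comparison before testing. Baseline versus visit two is sensible if that is long enough for treatment to act, since it is more complete.

2. Plot each patient's trajectory on a log(count + 1) scale. For each visit, report the number sampled, median, interquartile range and percentage with detectable CTCs.

3. Fit the raw counts with visit as a factor and a random intercept per patient. In R, use glmmTMB(count ~ visit + offset(log(volume_ml)) + (1 | patient), family = nbinom2, data = d). Report ratios to baseline with 95% confidence intervals, where 0.4 means a 60% fall in a patient's expected count.

4. Check the fit with DHARMa. Add zero inflation only if you have more zeros than the model predicts. Verify the counts above 500 and keep them, but refit without each of those patients to see whether one drives the result.

5. Run a paired sign test and report how many patients fell, rose or stayed unchanged. This resists outliers and is your fallback if the model is unstable. If your assay has an established threshold, such as five cells per 7.5 mL for CellSearch in metastatic breast cancer, test conversion with an exact McNemar test.

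6. Find out why draws were missed. The model assumes missingness is explained by observed data, so dropout from progression or death can make treatment look better. Never enter these as zeros or carry values forward. Repeat the sign test counting them as increases to see whether the conclusion survives.

Keep patients who started at zero, because selecting only positives builds in regression to the mean. If the model and paired analysis agree, you can say counts fell during treatment, although attributing that to the drug needs a comparison group.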